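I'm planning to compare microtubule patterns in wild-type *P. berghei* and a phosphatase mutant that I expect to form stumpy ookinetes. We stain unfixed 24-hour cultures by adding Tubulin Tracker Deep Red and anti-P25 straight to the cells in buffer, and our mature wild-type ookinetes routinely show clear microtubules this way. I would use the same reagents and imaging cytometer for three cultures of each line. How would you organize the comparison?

Adding dye straight to the cells is the usual approach, and its weakness is that the mature ookinete's membrane can keep the dye out, making existing microtubules seem absent. Where that happens, 2 minutes in 250 µg/mL lysophosphatidylcholine followed by a wash allows some cells to label. Results vary from lab to lab, though, and the deciding check is whether untreated ookinetes stain. Yours do, so the dye plainly has access under your conditions and you have no need to permeabilize.

Pair each mutant culture with a wild-type culture prepared on the same day, which also confirms labeling in every run. Keep the dye dilution, incubation and acquisition settings identical. Select parasites by P25 without reference to the tubulin channel, then divide them into elongated, stumpy and round groups, discarding none. Compare the arrangement of microtubules between lines and state what share of each group labels. Confirm any apparent mutant defect with antibody staining of fixed cells or electron microscopy.

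Go ahead with your direct stain for all three pairs.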